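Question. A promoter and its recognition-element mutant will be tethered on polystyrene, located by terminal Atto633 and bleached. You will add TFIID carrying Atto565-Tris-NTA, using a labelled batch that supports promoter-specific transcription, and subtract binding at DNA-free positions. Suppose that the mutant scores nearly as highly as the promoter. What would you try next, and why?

Model answer. Damaged TFIID would be most people's first suspect, but this batch directs specific transcription.

The mutation changes the sequence while leaving the attached marker the same. Markers add bulk, charge or hydrophobicity, so they can alter one interaction even when another tests normally. Thus an adenosine receptor with a large tag on its tail binds antagonist properly yet signals poorly, probably because the tag hinders its G protein.

Here both templates bear Atto633, which has been reported, only qualitatively, to attract the protein's Atto565-Tris-NTA. DNA-free positions lack that dye, so subtraction would miss these events and TFIID would appear indiscriminate. Bleaching does not exclude this explanation, since the darkened product stays on the DNA.

I would therefore remove the dye physically. I would remake both templates with a single NdeI site about six bases into the labelled primer, map with minimal bleaching, digest in place and wash. After excluding spots that remain bright, I would add TFIID and score the saved positions. If the dye is responsible, cutting should lower mutant binding and improve discrimination, and free label should visit uncut DNA more than cut DNA.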